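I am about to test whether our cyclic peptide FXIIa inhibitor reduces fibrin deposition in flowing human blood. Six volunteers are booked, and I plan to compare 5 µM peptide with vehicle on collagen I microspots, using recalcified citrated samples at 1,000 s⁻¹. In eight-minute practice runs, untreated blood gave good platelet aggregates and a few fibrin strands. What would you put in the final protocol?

Those few strands leave your peptide little to remove. Make collagen with immobilised tissue factor (TF) your main test surface. Despite the expected bypass, blocking FXIIa can remove more fibrin there in absolute terms.

1. Prepare paired 2 µL collagen spots (50 µg/mL). After one hour, rinse, add about 500 pM TF to the downstream spot, and block.
2. Titrate TF so that vehicle fibrin develops mainly at four to eight minutes. Because not every lab sees FXIIa dependence on TF, check that corn trypsin inhibitor (CTI) lowers coverage, and readjust TF if necessary.
3. Give each donor five arms: vehicle, peptide, CTI (40 µg/mL at the draw), inactivated factor VIIa (1 µM), and both reference blockers. The combination should inhibit more than either blocker does alone.
4. At the inlet, mix ten parts blood with one part 63 mM CaCl₂/32 mM MgCl₂ buffer.
5. Photograph every two minutes, threshold out platelet-bound fibrinogen, and note fibrin onset.
6. Compute Δ = vehicle − peptide coverage per donor and surface, then Δ(with TF) − Δ(without TF). Show baselines, and skip percentages where they approach background.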